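Anyone counting fluorescein-tagged silica particles by their glow might decide that most had been lost during coating with the polymer PEG-PEI. In fact the coated particles can simply be far dimmer, perhaps because the polymer holds protons near the dye.

An equally quick reader might decide that anti-androgen drugs make hormone-starved prostate cancer cells multiply, since the viability dye resazurin gives more signal. Cell numbers stay flat or fall, and each cell apparently processes more dye. Both readers have mistaken a change in the indicator for a change in the thing indicated.

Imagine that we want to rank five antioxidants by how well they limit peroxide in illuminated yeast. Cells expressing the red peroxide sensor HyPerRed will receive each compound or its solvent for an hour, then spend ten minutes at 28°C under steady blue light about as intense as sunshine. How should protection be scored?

The challenge is applied to cells and indicator together, and if it damages the indicator, a low reading no longer means a low level. Light takes the place of the coating or drug, and it is known to bleach HyPerRed by more than peroxide brightens it. Even unprotected cells hold steady for only a couple of minutes before fading, more quickly in stronger light, while their peroxide rises. Scoring a falling trace as protection would pass a useless compound.

Score against the peroxide-insensitive C199S variant instead, given the same compounds and illumination. Divide each cell's fluorescence by its value before the light, then divide sensor values by the matching C199S mean at every time point, separately for any intensity used. Solvent-treated sensor cells should fade less than their controls, giving a ratio above one. Rank the antioxidants by how far they bring that ratio back towards one.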